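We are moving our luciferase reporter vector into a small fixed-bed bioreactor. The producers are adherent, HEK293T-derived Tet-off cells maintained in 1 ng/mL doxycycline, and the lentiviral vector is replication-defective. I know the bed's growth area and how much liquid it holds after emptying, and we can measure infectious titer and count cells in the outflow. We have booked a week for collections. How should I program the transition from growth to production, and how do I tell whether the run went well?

Program one drain followed directly by one fill with doxycycline-free medium, and leave out any rinse cycle. Flushing the bed seems the natural way to lift repression, but at your dose the scheduled exchanges suffice. A washed bed can give an impressive early peak and then fall away steeply, whereas an unwashed bed generally produces more steadily.

1. Seed the bed without poly-L-lysine and expand with doxycycline. About 20,000 cells/cm² for 96 hours is a starting point borrowed from stacked vessels.
2. Estimate carryover as starting concentration × held-up volume / (held-up volume + fresh volume). If the bed holds 40 mL and you add 760 mL, about 0.05 ng/mL remains, ignoring drug inside cells. Another exchange brings this to about 0.0025 ng/mL.
3. Empty the reactor gently, then immediately pump in warm, drug-free complete medium at low speed. Start near 0.16–0.24 mL/cm² if the reactor's working range allows it, and resume normal circulation.
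4. After 24 hours, send the medium to waste and replace it.
5. Collect and refeed at 48 hours and every day afterward, until cell shedding becomes substantial or your week ends.
6. Measure infectious titer and detached cells in each collection.

Judge the run by the sum of (titer × harvest volume) divided by bed area. Early titers can favor a condition that fades later. Use the same total to choose your fill volume, since more medium may only dilute the product, and confirm it when you scale up.

Washing probably does harm by disturbing attached cells, though output can fall with little shedding, so a clear outflow does not prove that a rinse was harmless. Fixed-bed evidence is sparse, and the gain is uncertain. Run replicate washed and unwashed beds if your line is untested, you raise doxycycline considerably, you need only early collections, or induction lags while the cells remain attached.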